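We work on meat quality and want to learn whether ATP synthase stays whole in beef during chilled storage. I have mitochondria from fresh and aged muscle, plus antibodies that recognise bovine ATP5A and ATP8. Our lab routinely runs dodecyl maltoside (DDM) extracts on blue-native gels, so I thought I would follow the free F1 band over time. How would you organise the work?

Build the time course on high-resolution clear-native PAGE. Blue-native gels depend on Coomassie G-250, which can release F1 from Fo, so the assay could create the very damage you hope to attribute to storage. Swapping detergents leaves that possibility open. The effect has only been described qualitatively, and you cannot assume it is equal in fresh and aged muscle.

1. Titrate DDM on fresh material, beginning at 1–2.5 g per gram of protein, and hold the chosen ratio for all time points.
2. Load 5–10 µg of cleared extract with glycerol and Ponceau S on a 3–12% gel. Exclude Coomassie throughout.
3. Put 0.05% sodium deoxycholate and 0.02% DDM in the cathode buffer to charge the complexes. Run at 4°C without losing the front.
4. Probe for ATP5A and express the holoenzyme, near 610 kDa, as a semi-quantitative share of the whole lane. Verify that band with ATP8.

Fresh muscle should show little F1, near 390 kDa. To check the dye's effect on beef, run one extract by both methods and look for F1 unique to the blue gel.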